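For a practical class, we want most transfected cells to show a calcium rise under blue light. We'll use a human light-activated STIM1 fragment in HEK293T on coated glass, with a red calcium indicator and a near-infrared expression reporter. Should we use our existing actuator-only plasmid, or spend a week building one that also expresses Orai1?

Accidental activation during imaging is the usual fear, but your red and near-infrared readouts avoid the wavelengths that trigger the actuator.

The remaining issue is that you're installing a switch and trusting the cell to provide what it operates. If that component is in short supply, heavy expression can be useless or counterproductive. HIT-T15 β-cells, for example, respond less as this actuator's level rises, probably because it is out of proportion to their Orai. Co-expressing the matching channel lets them respond largely regardless of brightness.

That problem would require a host whose own channels can't support the actuator. You have HEK293T, where nearly every expressing cell responds to the actuator alone and extra Orai1 brings no benefit. Use the existing plasmid. Have the students record a baseline, turn on the blue light, and read the fractional rise at around 100 seconds.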